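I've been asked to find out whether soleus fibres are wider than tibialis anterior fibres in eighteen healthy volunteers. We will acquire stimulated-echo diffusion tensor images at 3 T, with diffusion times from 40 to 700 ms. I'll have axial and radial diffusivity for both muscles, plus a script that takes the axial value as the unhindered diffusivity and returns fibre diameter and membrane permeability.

Each muscle will get its own free diffusivity, D0, so each could get its own error. That matters in a random permeable barrier fit, where overshooting D0 lowers diameter and raises permeability, and undershooting does the opposite. I could manufacture a difference between muscles. Sizes resembling histology wouldn't reassure me, since random parameters from sensible ranges give those too.

So I'll first average radial diffusivity over each muscle and let D0, the time scale τ and the density parameter ζ all float. I expect D0 near 0.9 times axial diffusivity averaged over times above 50 ms, but that figure comes from one scanner, so I'll use our cohort's ratio. I can't say whether the axial value runs high or the fit runs low.

Then I'll refit at the axial value, at our ratio and beneath it, calculating 2√(D0·τ)/ζ for diameter each time. Permeability gets no biological reading from me, because it is unstable with τ free and mostly echoes D0 with τ confined.

If the same muscle is wider in every fit, free ones included, I'll report that and how the gap moves with D0. If not, I'll report the question as open.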